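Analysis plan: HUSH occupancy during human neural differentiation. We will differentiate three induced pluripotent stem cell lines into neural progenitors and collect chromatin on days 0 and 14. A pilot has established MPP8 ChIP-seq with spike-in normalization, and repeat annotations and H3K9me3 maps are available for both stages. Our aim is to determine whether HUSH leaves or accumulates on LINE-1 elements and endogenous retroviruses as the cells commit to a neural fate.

The primary outcome will be TASOR occupancy. We will tag TASOR endogenously and profile it alongside MPP8 and TRIM28 on both days. MPP8 alone is insufficient because it also associates with KRAB zinc finger–TRIM28 complexes, so it can accumulate on a true HUSH target that is losing HUSH.

Day 0 peaks will be classified as TASOR plus MPP8 or MPP8 only. We will subdivide them by TRIM28 binding, repeat family and H3K9me3, without requiring that mark for target status. LINE-1 and LTR elements will never be pooled, since opposing changes could cancel.

For every class and subunit, we will compute log2(day 14/day 0) from normalized signal. Falling TASOR with rising MPP8 will be reported as HUSH loss with increased independent MPP8 binding. MPP8-only peaks will serve as an internal control for that independent binding. Immunoblots and co-immunoprecipitation will check subunit abundance and association.

The evidence for this divergence comes from mouse embryonic stem cells and supplies no correction factor. Comparing the two subunits within each class will show whether it occurs in our cells.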